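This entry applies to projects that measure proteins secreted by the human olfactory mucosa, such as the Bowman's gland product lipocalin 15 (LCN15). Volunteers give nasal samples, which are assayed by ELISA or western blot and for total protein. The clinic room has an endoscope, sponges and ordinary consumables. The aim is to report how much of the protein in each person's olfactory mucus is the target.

Collect by small head-down saline lavage. A sponge placed in the olfactory cleft under direct view gives much more concentrated fluid, but expect only about a tenth as much LCN15 per unit protein. Olfactory mucosa is patchy and lies deep in the cleft, so pooled saline probably reaches it while a sponge takes up mostly respiratory mucus. That explanation is untested.

1. Have the volunteer kneel face down, forehead on the floor, so that fluid can settle in the cleft.
2. Instill 1 mL of saline at 37°C into one nostril. Do not substitute a large or upright rinse, which may wash different surfaces.
3. Hold the position for one minute to let secretions enter the saline.
4. Have the volunteer stand, and catch the drainage in a tube.
5. Freeze it immediately in liquid nitrogen and store it at −80°C to preserve the proteins.
6. Leave a sponge in the nostril for ten minutes to obtain respiratory mucus as a reference.
7. Assay total protein and LCN15 in both samples. Start near 2.5 µg/mL total protein for ELISA or 2 µg per western lane, and use a dilution series to find the working range.
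8. Divide target concentration by total protein concentration, which cancels the saline dilution.
9. Divide the lavage's LCN15-to-protein ratio by the reference's ratio. This enrichment is your evidence of olfactory origin, which neither placement nor yield supplies. Expect tens of fold, and check posture first if it is low.
10. Account for age, because normalized LCN15 tends to be lower in older people even when smell is normal.

The evidence is limited and concerns LCN15 alone. For another target, pilot lavage and cleft sponge in opposite nostrils and choose by enrichment. Use sponges when you need undiluted mucus or the volunteer cannot hold the position.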